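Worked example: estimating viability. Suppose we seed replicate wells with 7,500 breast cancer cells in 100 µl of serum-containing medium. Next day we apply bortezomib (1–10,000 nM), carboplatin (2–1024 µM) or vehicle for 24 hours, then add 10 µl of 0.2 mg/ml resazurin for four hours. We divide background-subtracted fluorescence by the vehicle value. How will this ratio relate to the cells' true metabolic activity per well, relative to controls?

Let's trace the signal. Living cells reduce resazurin to fluorescent resorufin, so fluorescence tracks their combined reducing activity as long as dye remains plentiful and nothing else converts it.

Could the drugs do that themselves? We have roughly 70 µM resazurin in the well. Bortezomib reaches only 10 µM and is not an effective reductant. Carboplatin reaches about 1 mM, but it is a fairly inert platinum(II) complex, unlikely to reduce the dye appreciably in four hours. Neither absorbs or fluoresces meaningfully at resorufin's wavelengths. Cell-free wells at the top doses would confirm this, and we should expect them to match the medium blank.

Could the controls exhaust the dye, or reduce resorufin onward to its nonfluorescent product? That would shrink our denominator and inflate the treated ratios. However, 7,500 cells should become roughly 15,000–30,000 by the reading, and four hours with this much dye is ordinarily within the useful range at that density. An unusually active line might bend the response a little, which a cell dilution series would show, but substantial saturation is unlikely.

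We should therefore expect the ratio to be approximately proportional to metabolic activity per well relative to vehicle. A value of 0.5 means about half the control's resazurin-reducing activity during those four hours. That could reflect fewer cells, less activity per cell or both, so it does not by itself mean that half the cells died.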